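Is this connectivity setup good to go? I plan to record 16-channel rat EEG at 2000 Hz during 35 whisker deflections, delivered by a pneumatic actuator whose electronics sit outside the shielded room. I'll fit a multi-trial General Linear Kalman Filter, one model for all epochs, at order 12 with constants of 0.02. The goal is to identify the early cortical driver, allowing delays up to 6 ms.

Best answer: People will ask about electrical stimulus artefacts, but your remote electronics take care of that.

Notice instead that you're asking a big model to learn fast. Fast learners give heavy weight to the latest wiggle, and the more terms they contain, the more wiggles become fictitious relationships.

The multi-trial version is the fast form of this filter, and order 12 hands it over 3,000 coefficients. The real driver's outflow can disappear among false links, leaving you with the wrong winner or none.

Joint fitting overfits at 2000 Hz with constants like yours, and a good fit won't warn you. Switch to one fit per epoch, keep order 12, start both constants at 0.02–0.05, and average squared partial directed coherence over the 35 results. The driver should emerge, a little late. If you must keep one model, antialias and downsample to 500 Hz with order three. Constants near 0.001 at full rate are another option, but are less tested and give up the speed.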